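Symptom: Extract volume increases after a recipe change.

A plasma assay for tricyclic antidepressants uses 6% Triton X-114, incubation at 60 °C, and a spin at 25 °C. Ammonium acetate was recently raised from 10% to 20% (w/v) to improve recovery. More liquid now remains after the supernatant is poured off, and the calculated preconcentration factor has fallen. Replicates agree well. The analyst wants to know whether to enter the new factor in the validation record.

The telling detail is the move to 20% ammonium acetate with no change in collection. At that concentration, the surfactant can form a middle band with aqueous liquid both above and below it. Pouring leaves the lower liquid in every tube, so replicates can agree while all being wrong.

Confirm the cause by spinning a fresh preparation and locating the viscous band before pouring. The exact salt level at which a third layer appears is not established.

If you see three layers, decant the top one, guide a microsyringe to the bottom, and slowly remove the lowest one. Spin again to check for leftover water. Measure the surfactant volume, Vs, before adding solvent, and recalculate the factor as sample volume divided by Vs, stating whether the sample means plasma or the whole mixture.

Withhold the earlier factor until this is done. A retained layer as large as the extract would have halved it. To prevent a recurrence, return to 10% salt and try a higher pH for these basic drugs.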